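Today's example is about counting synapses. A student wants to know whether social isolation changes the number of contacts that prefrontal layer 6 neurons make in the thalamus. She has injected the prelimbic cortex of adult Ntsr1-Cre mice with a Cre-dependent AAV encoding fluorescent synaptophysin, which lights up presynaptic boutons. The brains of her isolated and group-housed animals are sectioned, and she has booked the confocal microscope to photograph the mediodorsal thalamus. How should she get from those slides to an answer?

A Cre line earns its layer label in one cortical area, usually a primary one, and can mark different neurons elsewhere. Ntsr1-Cre gives you layer 6 corticothalamic cells in motor cortex. In medial prefrontal cortex, GN220 can instead give you a small layer 5a population that densely innervates the nucleus accumbens, with nothing in layer 6. A line listed as GN209 gives mostly layer 6 corticothalamic cells, plus scattered layer 5 cells. So our student could count boutons in a region her neurons hardly visit.

Labs disagree, and nobody has tested whether founder line is the reason, so she must check her own mice. First, she looks up which line she has. Next, she immunostains the reporter and counterstains the injection site. Layer 5a is the gap between the calbindin and Ctip2 bands, and FoxP2 marks layer 6. If her bouton marker leaves cell bodies invisible, she needs a cell-filling reporter too. Then she counts labeled neurons by layer and images both accumbens and thalamus. Only with layer 6 labeling confirmed should she compare housing groups.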